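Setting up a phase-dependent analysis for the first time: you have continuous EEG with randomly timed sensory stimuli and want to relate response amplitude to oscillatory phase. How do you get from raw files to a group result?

Estimate phase just before each stimulus, regress single-trial response amplitude on its sine and cosine within each person, and test those fits across people. The main trap is letting the response leak into the phase estimate, so process the two separately.

In MNE-Python or FieldTrip, load the files, correct for measured trigger delays, interpolate bad channels, rereference and remove blinks with ICA. Epoch from about 1.5 s before to 0.8 s after onset and reject artefacts. Aim for several hundred clean trials each in 20 to 30 people, and choose channels and frequency band in advance.

For phase, cut the data at stimulus onset before any noncausal filtering. Confirm that the spectrum has a peak above its sloping background, then detrend the last two or three cycles and take a Hann-tapered Fourier transform at that frequency. If you need phase right at onset, use autoregressive forecasting or an endpoint-corrected Hilbert transform.

For the response, filter at about 0.1 to 30 Hz and take the mean voltage in a 40 to 50 ms window chosen from the grand average. The ongoing rhythm continues into that window, and baseline subtraction adds its own phase dependence, so either can fake an effect. Put sham markers in stimulus-free stretches, process them identically and subtract their sine and cosine coefficients from the real ones.

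Include trial number, preceding interval and prestimulus power in each regression. The length of the corrected coefficient pair gives modulation depth, and its angle gives preferred phase. Depth is always positive, so compare the group mean with a null from at least 1,000 shuffles of real and sham labels, after removing each set's mean. If you expect a shared preferred phase, use Hotelling's test on the coefficient pairs. Searching across channels or frequencies calls for cluster permutation.

Plot six to eight phase bins for display, remembering that aligning everyone's best bin manufactures a peak. Before trusting the result, add a fixed response to resting EEG and check that the pipeline finds nothing.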